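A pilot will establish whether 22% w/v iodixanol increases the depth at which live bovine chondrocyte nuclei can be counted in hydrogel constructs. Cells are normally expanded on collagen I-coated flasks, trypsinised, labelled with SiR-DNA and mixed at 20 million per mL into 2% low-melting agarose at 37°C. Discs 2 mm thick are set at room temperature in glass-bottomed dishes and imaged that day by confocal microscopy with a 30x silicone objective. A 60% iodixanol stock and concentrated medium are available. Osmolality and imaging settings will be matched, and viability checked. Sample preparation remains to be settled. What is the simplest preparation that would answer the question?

Iodixanol can either be included when the gel is mixed or diffuse in after setting. Diffusion of a molecule this size through a 2 mm disc resting on glass would take hours, with the region nearest the objective equilibrating last. Direct mixing gives a known concentration throughout, provided it is practical and leaves the constructs comparable.

Buoyancy is the most relevant objection. At 22%, iodixanol gives a density near 1.12 g/mL, so chondrocytes will tend to float. That would matter if they had to settle onto collagen, but the coated flasks are used only for expansion. Here the cells are suspended in viscous 2% agarose that sets within minutes. Estimated drift is on the order of tens of micrometres, small against an imaging range of hundreds, and it stops at gelation. Slight depletion beside the glass would not determine whether deeper nuclei can be resolved.

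The volumes also fit. Each millilitre requires about 0.37 mL of iodixanol stock and 0.40 mL of 5% agarose, leaving 0.23 mL for concentrated medium, cells and water. Iodixanol is nonionic and is unlikely to prevent agarose from setting. Optically, it raises the refractive index to about 1.37, closer to both cytoplasm and silicone oil, so the objective suits the test. Its working distance will prevent imaging the full thickness, but the comparison needs only the accessible depth. If control nuclei remain countable throughout that range, the pilot will have shown that iodixanol is unnecessary for this setup.

The preparation will therefore be the usual casting procedure, with prewarmed iodixanol mixed directly into the agarose and labelled cells to a final 22%, alongside discs without iodixanol from the same cell suspension. The one precaution is to cover each disc with medium containing the same iodixanol concentration as its gel, since plain medium would draw the compound out during the session. Confidence is high that this will give a fair same-day comparison, although the size of any gain in depth remains open.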